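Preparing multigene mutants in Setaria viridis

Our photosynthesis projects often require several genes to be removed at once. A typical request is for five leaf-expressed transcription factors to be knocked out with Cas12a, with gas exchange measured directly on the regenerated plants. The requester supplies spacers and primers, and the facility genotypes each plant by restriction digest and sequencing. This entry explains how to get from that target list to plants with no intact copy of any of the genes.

The first two steps have the greatest effect and must be used together.

1. Give the nuclease and the guides separate strong Pol II promoters, such as maize ubiquitin. Sharing a transcript reduces complete knockouts, and a long guide transcript from one U6 promoter can fail badly.
2. Enclose each crRNA between a hammerhead and an HDV ribozyme, then link the units in tandem by Golden Gate assembly. Cas12a's processing activity makes this look unnecessary. In rice, however, the combination approaches complete biallelic editing at a few targets, while a separately driven array with only terminal ribozymes leaves most lines incomplete.
3. If vector size rules this out, encode the nuclease and array on one transcript, ending the array with an extra direct repeat. Expect about half of lines or fewer to be edited everywhere, and fewer still to be fully biallelic.
4. Test the ranking in Setaria. It derives from few guide sets in rice cultured at 32 °C, and other laboratories have had mixed results. Compare whole constructs, because the reason for the differences is unknown. Use identical spacers and at least 30 independent lines per design, as a tiny pilot can flatter a poor vector.
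5. Record every site as wild type, monoallelic, biallelic or chimeric, backing up digests with amplicon sequencing. Rank designs by the observed fraction f of lines biallelic at all sites, since a simple editing rate includes plants with functional copies.
6. Produce at least ln(0.05)/ln(1-f) lines, rounded up, for a 95% chance of obtaining one fully biallelic plant. If f were 0.25, you would need 11.
7. Allow for lower rates with longer target lists. With around sixteen sites, even the preferred design may be biallelic only about two thirds of the time per site, and no plant may be complete. Replace a lagging guide before reordering the cassette, because distance from the promoter is the less likely cause.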